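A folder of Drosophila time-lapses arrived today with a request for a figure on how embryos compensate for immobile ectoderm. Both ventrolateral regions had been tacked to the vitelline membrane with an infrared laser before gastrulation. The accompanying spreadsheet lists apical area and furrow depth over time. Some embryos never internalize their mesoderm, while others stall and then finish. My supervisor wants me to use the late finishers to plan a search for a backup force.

A stall followed by recovery is just what a detaching anchor would produce, so I must exclude that before proposing another force. Femtosecond cauterization lasts through invagination when aimed at the boundary between epithelium and vitelline membrane. Aimed a mere 2–5 μm into the cells, it restrains them for a while and then gives way.

Furrow depth alone cannot separate compensation from release. I will build full-length kymographs across both treated rows and mark when either starts travelling ventrally, since one freed side can be enough. Motionless opening frames prove nothing, as lateral cells hardly move during initial furrowing anyway. Each embryo counts as bilaterally restrained only until its first release, and only internalization with both rows still attached would support compensation.

If recovery follows release, I will ask for a repeat with the focus on the apical surface, against the membrane, adjusted along the egg's curve. I would then expect constriction without internalization. The depth rule is practical experience with no known failure rate, so the repeats need those kymographs too.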